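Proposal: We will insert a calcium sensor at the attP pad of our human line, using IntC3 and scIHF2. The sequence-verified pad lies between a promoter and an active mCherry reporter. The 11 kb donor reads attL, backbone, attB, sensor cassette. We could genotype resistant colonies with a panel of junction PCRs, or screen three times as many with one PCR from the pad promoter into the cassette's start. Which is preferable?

Review: A silenced pad would be the usual concern, but this one expresses its reporter. More consequential is that the enzyme has two donor sites to choose from. An engineered enzyme in a foreign host need not choose as its ancestor did, and an assay built for one outcome scores the others as failures. Your single PCR assumes that the cassette lands beside the promoter. If the backbone intervenes, you will discard targeted colonies, however many you pick.

That arrangement is the likeliest. For unknown reasons, and on limited evidence, IntC3 prefers to join genomic attP to attL rather than attB, inserting the whole plasmid. Use the panel, and draw the donor opened at attL: promoter, attP, backbone, unused attB, cassette, attL, mCherry. Pair a promoter primer with a backbone primer, and a primer at the cassette's far end with one in mCherry. Include reactions for attB insertion and for a backbone-free circle, then subclone positives and sequence both junctions.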